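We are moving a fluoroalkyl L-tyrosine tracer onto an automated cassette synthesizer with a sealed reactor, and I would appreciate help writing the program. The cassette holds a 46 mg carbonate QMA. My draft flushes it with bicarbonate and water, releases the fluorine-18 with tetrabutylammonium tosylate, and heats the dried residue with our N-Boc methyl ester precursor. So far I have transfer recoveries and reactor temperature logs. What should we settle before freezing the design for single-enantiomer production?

Replace the precursor with its N-trityl tert-butyl ester before programming anything. In an automated reactor, just as in a vial, heat and base remove the alpha proton. A Boc methyl ester is likely to emerge close to racemic, and tosylate is barely better than hydroxide. A Boc tert-butyl ester suffers a moderate loss, whereas the trityl version can remain practically one enantiomer even with hydroxide, probably because its proton is more hindered and less acidic.

Next, delete the bicarbonate flush and rinse with only 2 mL of water. Tosylate exchanges basic anions off the resin, and bicarbonate pretreatment raises the eluate's pH further. To evaluate another pretreatment, push 4 mg of the tosylate salt in 0.5 mL of water through spare cartridges without radioactivity, and read the pH going in and coming out. A nonbasic counterion would also need a labeling yield check.

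Program the module to trap fluoride, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of tosylate salt in 0.5 mL of methanol. Dry under vacuum and argon at 60 °C for 5 minutes. Deliver the precursor in 0.5 mL of anhydrous acetonitrile, with an initial heating setting of 85 °C for 5 minutes.

Qualify the program by chiral HPLC, after showing that the column separates a racemic standard. Calculate ee = 100 × (S − R)/(S + R) from the areas for both starting material and product. Should the ester enantiomers overlap, heat in 6 M HCl at 120 °C for 10 minutes, neutralize, and inject on a teicoplanin column. Carry a standard of known ee through the same hydrolysis.

Freeze the design only after that check. The precursor ranking is approximate, and the rinse recommendation comes from pH in water, with no direct ee evidence. If ee falls sharply, reconsider the protecting groups before editing the elution.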